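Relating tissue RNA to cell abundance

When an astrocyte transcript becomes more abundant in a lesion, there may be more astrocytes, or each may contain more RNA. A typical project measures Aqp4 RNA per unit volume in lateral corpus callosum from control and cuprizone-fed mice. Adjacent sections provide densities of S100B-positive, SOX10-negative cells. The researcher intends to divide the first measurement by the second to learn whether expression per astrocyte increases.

The quotient depends on whether its denominator includes the cells that supplied the RNA. Every astrocyte contributes to the extract, but in lateral callosum S100B may identify only around two thirds of them. Expression per cell would then be inflated by about half. If the labeled fraction changes during demyelination, the fold change is distorted as well. Good labeling at the midline offers no assurance about lateral tissue.

The counting marker should therefore be settled before any division. Sections matching the dissected position are stained for GFAP, S100B, SOX10 and DAPI in both groups. SOX10-negative cells bearing at least one astrocyte marker form the reference population, and each marker's coverage is its count divided by that population. This is a ceiling, as some astrocytes may bear neither.

Densities are then obtained with a marker whose coverage is high and alike across groups. GFAP is the better starting candidate in lateral lesions, although its induction in reactive cells calls for confirmation with another marker, such as locally validated ALDH1L1. The size of the S100B shortfall is not well established, so a standard multiplier cannot replace these measurements.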